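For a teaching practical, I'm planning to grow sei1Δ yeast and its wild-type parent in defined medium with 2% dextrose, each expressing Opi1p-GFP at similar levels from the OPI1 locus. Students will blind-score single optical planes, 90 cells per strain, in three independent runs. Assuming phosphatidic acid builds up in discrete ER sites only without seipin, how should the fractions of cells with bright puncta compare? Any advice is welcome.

A bright punctum reports locally concentrated Opi1p-GFP. Opi1p binds phosphatidic acid and the ER protein Scs2p, so evenly distributed lipid should give a smooth nuclear rim, scarce lipid should give nucleoplasmic fluorescence, and local accumulations should give spots. Without such accumulations, both strains should look mostly smooth or diffuse.

GFP can weakly dimerise, so the tag might conceivably create spots. To explain a strain difference, however, it would have to cluster mainly in the mutant, although both strains carry the same fusion at similar, modest levels from the native locus. That is unlikely, and the wild type reveals any background clustering.

A single plane will also miss puncta above or below focus. This lowers the fraction scored positive but should not erase a large difference when both strains are imaged alike. Planes should be chosen through the nucleus without hunting for spots, and results described as the fraction of cell sections with puncta.

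The sei1Δ strain should therefore show a clearly higher fraction of cells with bright puncta in each run, with wild type low and the mutant probably well short of 100%. Ninety cells per strain is ample for a large contrast. Both strains should be imaged at the same growth phase, with identical exposure settings, in the same batch of medium, since inositol shifts Opi1p between the ER and nucleus. Students will benefit from example images and a fixed rule, such as counting only spots at least twice as bright as the adjacent rim.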